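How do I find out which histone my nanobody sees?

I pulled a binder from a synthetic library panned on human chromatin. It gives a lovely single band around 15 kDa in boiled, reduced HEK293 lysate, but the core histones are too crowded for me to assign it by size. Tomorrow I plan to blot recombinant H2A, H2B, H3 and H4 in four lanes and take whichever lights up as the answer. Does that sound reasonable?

Best answer: You could end up with four blanks and wrongly announce that your binder needs a modification or a histone variant. A nanobody can produce exactly your band while recognizing only the H2A–H2B heterodimer. Boiling does not exclude this, because the likely reunion happens afterward, between overlapping proteins on the membrane.

Add three lanes tomorrow: H2A/H2B, H3/H4 and all four. Mix them equimolar, at roughly 0.5–1 µg per histone, and use those same amounts in the individual lanes. Order the singles H2A, H3, H2B, H4 so that leakage cannot create a pair. Include your lysate, and resist switching to a better-resolving gel.

A histone that reacts unaccompanied is enough for binding. If it takes a pair, follow up with an overlay, in which strips carrying one histone receive its partner or plain buffer before washing and probing. Only the partner should bring up signal. Back that with an ELISA of singles, dimers, tetramers and nucleosomes, including an irrelevant nanobody and a conventional antibody to verify coating.

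There is little evidence on how often this happens, but I would pursue modifications only after the complexes fail.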